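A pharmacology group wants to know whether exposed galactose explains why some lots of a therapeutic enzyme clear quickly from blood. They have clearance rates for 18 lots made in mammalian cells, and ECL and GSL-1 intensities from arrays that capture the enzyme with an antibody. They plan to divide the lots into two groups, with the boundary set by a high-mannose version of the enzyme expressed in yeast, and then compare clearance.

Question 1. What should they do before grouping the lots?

Answer. They should make a negative control by digesting the mammalian enzyme itself, and measure its binding. ECL calls for β1-4-galactosidase, and GSL-1 for α-galactosidase plus α-N-acetylgalactosaminidase. PNGase F also serves if the ligands are N-linked. They need a mock digest, independent verification of removal and a fresh check of capture.

The yeast version cannot be presumed negative. ECL, GSL-1 and EEL can bind such material although it shows only high-mannose glycans, and ECL and GSL-1 signals can surpass those from galactosylated protein. The planned boundary could put galactosylated lots in the negative group and conceal a link with clearance. This behavior rests on slim evidence and is not found consistently between labs, so they should test their yeast protein against buffer-only spots, lectin by lectin.

Question 2. How should they measure and classify the lots?

Answer. They should print an antibody recognizing an unmodified peptide epitope, then oxidize and block its glycans. If the epitope permits, ten minutes of boiling in 0.5% SDS, followed by dilution into nonionic detergent, releases associated glycoproteins. An antibody probe confirms equal capture. Comparisons belong on the rising part of a dilution series, because rank can depend on concentration and saturation can lower signal.

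For each lectin, the cutoff equals the mean of replicate digested wells plus three standard deviations. Any control well above buffer is investigated before use. A positive lot exceeds the cutoff and loses signal after digestion.

Question 3. Does a bright, rapidly cleared lot implicate galactose?

Answer. Brightness alone does not, because the lot might be rich in mannose. Every lot should be probed with microvirin, or the broader ConA or GNL, and binding makes its ECL and GSL-1 readings ambiguous. Loss after Endo H suggests high-mannose or hybrid glycans, while sugar competition leaves the glycan unidentified. Galactose should enter the clearance analysis only when galactosidase sensitivity or mass spectrometry supports it.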